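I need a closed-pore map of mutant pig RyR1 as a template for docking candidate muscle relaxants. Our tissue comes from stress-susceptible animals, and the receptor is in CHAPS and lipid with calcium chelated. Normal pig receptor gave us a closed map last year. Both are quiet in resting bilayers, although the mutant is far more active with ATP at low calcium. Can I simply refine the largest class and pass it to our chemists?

Your largest class may well be open. CHAPS with lipid can favor opening enough to tip a sensitized receptor while leaving the normal one shut. Your ATP recordings are therefore a better guide to the trend than the quiet resting traces.

Run a small mutant collection beside freshly prepared normal receptor, keeping detergent, buffer, support and processing the same. Not every mutant tips, so measure each class's gate radius and judge the fractions against that control. Send the chemists only a verified closed class, which may be a minority or may never appear.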